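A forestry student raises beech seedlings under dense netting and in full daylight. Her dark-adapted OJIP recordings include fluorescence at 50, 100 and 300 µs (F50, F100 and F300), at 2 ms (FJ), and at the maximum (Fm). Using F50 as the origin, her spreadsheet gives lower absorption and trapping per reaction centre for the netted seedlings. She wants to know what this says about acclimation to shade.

**1. Why might the usual reading, that shaded centres absorb less, be wrong?**

It assumes independent photosystems. Shade can increase connectivity, flattening the early rise and lowering calculated fluxes.

**2. What should she calculate?**

She should multiply each trace's fluxes by its own 1 + C, using:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

**3. What if the difference then reverses?**

She should report tests of both versions, explain that the direction depends on a debated model, and check against chlorophyll content and CO₂ gain per absorbed photon.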